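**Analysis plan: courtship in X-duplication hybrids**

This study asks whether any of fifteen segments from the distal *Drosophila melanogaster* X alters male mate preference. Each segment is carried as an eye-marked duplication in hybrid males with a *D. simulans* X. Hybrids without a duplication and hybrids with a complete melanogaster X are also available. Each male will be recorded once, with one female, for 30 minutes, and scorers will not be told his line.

**Targets.** Each line will contribute 80 males to F1 hybrid females and 80 to simulans females. Melanogaster females will serve only as a small check, since rejection of them can remain complete despite a real preference shift. We will proceed once a pilot shows that F1 females are courted but disfavored by duplication-free hybrids, and favored by melanogaster-X hybrids.

**Primary contrast.** A courting male is one who courts in at least three separate minutes. For each line, we will estimate p(F1) − p(simulans), where p is the proportion courting. A hit requires a positive estimate and a Holm-adjusted Fisher's exact P below 0.05.

**Reference.** Estimates will be interpreted against the remaining lines. Duplication-free hybrids are unsuitable for this purpose because carriers are expected to court substantially less whatever their preference.

**Confirmation and limits.** Because support for this design is limited, hits will be retested with simulans females treated with 7,11-heptacosadiene or solvent. Null results will not exclude regions, as recessive melanogaster alleles would go undetected.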